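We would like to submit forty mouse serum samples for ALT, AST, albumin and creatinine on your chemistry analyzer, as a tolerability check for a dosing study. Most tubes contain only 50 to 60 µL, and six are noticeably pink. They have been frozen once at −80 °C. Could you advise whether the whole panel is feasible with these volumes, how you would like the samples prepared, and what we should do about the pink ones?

The panel is probably feasible, but 50 to 60 µL leaves little room for repeats. These four tests typically consume 20 to 35 µL together, plus a dead volume of roughly 30 to 50 µL in microcups, so smaller samples may need a twofold saline dilution. ALT, AST and albumin usually tolerate that, but mouse creatinine is already near the quantification limit and should be run undiluted by an enzymatic method, since Jaffe methods overestimate it. Where volume is short, I would prioritize ALT and substitute urea, which tolerates dilution, for creatinine.

Please send the samples undiluted on dry ice in their original tubes, without thawing them to aliquot. One freeze is fine. Include a list of IDs, groups, approximate volumes and test priorities, plus any spare serum from the same strain so we can check dilution recovery first. We will thaw, mix and spin them just before running.

Send the six pink samples too, marked on the list. Hemolysis raises AST substantially and ALT less so, while albumin and creatinine are usually usable when it is mild. We would grade the hemolysis and flag affected results. Plan to exclude their AST values and analyze ALT with and without them. Also check whether they cluster in a dosed group, since that could indicate drug-related hemolysis rather than a collection problem.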